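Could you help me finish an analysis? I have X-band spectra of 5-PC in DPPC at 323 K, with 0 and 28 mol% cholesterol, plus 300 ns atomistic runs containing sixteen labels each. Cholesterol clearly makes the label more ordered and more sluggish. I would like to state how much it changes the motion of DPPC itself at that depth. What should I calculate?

Measure DPPC directly in your runs. Its order will probably rise while its time barely moves, even if 5-PC slows twofold. A constant-diffusion cone model would instead predict faster relaxation.

1. Build unit axes from cross products of the two sn-2 carbon-5 C–H bonds for DPPC and the two N–C bonds for 5-PC.
2. Compute ⟨P2(u(0)·u(t))⟩ until it flattens.
3. Fit S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].
4. Compare S and wτ1 + (1 − w)τ2 separately across compositions.

Not every lab finds this pattern, so test your host times with NMR relaxation.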